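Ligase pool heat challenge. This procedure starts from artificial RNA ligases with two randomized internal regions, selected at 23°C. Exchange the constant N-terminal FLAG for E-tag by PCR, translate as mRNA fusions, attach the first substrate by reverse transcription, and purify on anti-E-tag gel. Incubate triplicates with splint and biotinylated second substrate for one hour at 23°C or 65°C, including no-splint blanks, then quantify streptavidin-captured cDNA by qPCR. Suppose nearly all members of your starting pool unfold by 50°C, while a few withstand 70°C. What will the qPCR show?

Each fusion can biotinylate itself only once, so the qPCR counts molecules that ligated, and fast enzymes saturate within the hour. The tag swap could matter if FLAG contributed to the fold, but a constant terminal peptide outside the randomized regions is unlikely to be essential across the pool. Your 23°C arm also checks this directly.

At 65°C, unfolding should take seconds, against probably minutes or longer for ligation, so labile members contribute little. They could react during warming or refold on cooling, so add the second substrate hot and quench with EDTA before cooling. The splint must also stay paired: arms of roughly 10 nucleotides would melt, whereas 20 or more can hold, depending on sequence and salt.

Expect a clear splint-dependent signal at 23°C and a much smaller one at 65°C, close to or indistinguishable from the no-splint blank. As a rough illustration, if 10% of fusions ligate at 23°C and one in a thousand is thermostable, 0.01% ligate at 65°C. That is about ten cycles later, but nonspecific capture of perhaps 0.01–0.1% would match or hide it. A near-blank result is therefore compatible with rare stable ligases, which should emerge over further selection rounds.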